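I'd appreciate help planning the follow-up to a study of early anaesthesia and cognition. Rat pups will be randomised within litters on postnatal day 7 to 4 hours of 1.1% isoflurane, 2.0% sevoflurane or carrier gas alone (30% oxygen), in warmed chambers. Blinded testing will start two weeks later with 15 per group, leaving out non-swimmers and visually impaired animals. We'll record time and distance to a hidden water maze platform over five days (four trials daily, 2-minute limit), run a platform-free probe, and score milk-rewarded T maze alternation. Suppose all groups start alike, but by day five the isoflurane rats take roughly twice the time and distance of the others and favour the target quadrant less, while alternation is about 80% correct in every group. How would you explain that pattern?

I first ask whether anything besides memory could produce this water maze result. Water chills and tires three-week-old rats, especially over trials lasting up to two minutes. But time and distance both double, so swimming speed is about unchanged. The groups also start alike, visually impaired animals are excluded, and the probe shows poorer targeting. Chilling might slightly widen an existing gap, so I would dry and warm the animals between trials, but it is unlikely to create one.

Next I consider the exposure. Maternal separation, missed feeds, warmth and 30% oxygen are shared by all groups. Respiratory depression is not, but it would have to be substantial and much worse with isoflurane to explain the pattern. These are fairly light, broadly comparable doses for pups, and the sevoflurane group performs normally, so that seems unlikely.

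Then I wonder whether the milk reward hides a T maze deficit. Rats might follow its smell or their own trails, which cleaning and putting milk odour in both arms would prevent. Such cues would have to guide most choices to conceal a large impairment, and nothing here suggests that. A score of 80% is ordinary alternation performance, with plenty of room to fall towards the 50% chance level.

I would therefore read this as impaired spatial learning and reference memory after early isoflurane, with no detectable effect of sevoflurane at this dose and with short-term working memory spared at the difficulty tested. Learning a fixed location from distant cues over days makes different demands from remembering the arm just visited, so partial hippocampal dysfunction could impair one and spare the other. For the follow-up, I would add longer T maze delays to see how far that sparing extends, and examine hippocampal plasticity and neurogenesis for a mechanism.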